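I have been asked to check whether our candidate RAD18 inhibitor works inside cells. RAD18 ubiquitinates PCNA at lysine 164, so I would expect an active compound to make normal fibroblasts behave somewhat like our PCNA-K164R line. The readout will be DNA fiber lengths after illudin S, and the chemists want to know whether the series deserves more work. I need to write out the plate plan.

The natural first attempt would be CldU, illudin S, a wash and IdU straight away. That could make me discard a good compound. There is an SV40-transformed human fibroblast line in which even K164R gives only slight shortening on that schedule. Its IdU tracks are significantly shorter than its CldU tracks when labeled 3 h after washout, when wild type shows no significant change.

So my default is 30 min of 25 µM CldU, 1 h of 50 ng/ml illudin S, 3 h without illudin S, and 30 min of 250 µM IdU. I will keep the inhibitor present throughout and score colors that do not touch. Inhibitor alone and vehicle alone will show whether any shortening depends on damage.

Our fibroblasts might have a different lag, so I will first compare wild type and K164R at 0 and 3 h, with and without illudin S. I will plan the compound plates around the 3 h wait, and call the inhibitor negative in this assay only if K164R shortens alongside it.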